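Knocking down Sec22b is meant to show whether immune cells need deliveries from the endoplasmic reticulum to present antigen. It can also deplete endosomes carrying the enzyme IRAP, possibly through misrouting. Since presentation suffers without IRAP anyway, the deliveries may appear more important than they are.

Shuffling a simulated neural network's connections is meant to show whether learned wiring matters. It can also leave some neurons with too little inhibition, probably destabilising activity, so the collapse overstates the wiring's value. The mechanisms differ, but each intervention damages something besides its target.

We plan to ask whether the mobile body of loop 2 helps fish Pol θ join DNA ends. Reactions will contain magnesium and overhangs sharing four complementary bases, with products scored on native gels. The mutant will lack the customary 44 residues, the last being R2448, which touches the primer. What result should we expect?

This deletion reaches beyond the mobile body into the machinery that holds the substrate. The primer contact is our equivalent of the endosomes or the inhibition. Joining may well fall, and we would be tempted to credit the body even if it did nothing.

On a short hairpin, the deletion's severe defect is due to this one hinge arginine, and restoring it rescues extension. For joining, the explanation remains to be tested, as follows.

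1. Map both endpoints onto a DNA-bound structure, and make a deletion within the disordered interior that spares every contact.
2. Pair the customary deletion with an add-back restoring only R2448.
3. Make R2448A in the intact enzyme.
4. Titrate all constructs over a thousandfold range, comparing the amounts that give equal joining.
5. Blame the hinge if the interior deletion and add-back work while R2448A is impaired. Suspect the body if folded, hinge-sparing deletions still join poorly.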